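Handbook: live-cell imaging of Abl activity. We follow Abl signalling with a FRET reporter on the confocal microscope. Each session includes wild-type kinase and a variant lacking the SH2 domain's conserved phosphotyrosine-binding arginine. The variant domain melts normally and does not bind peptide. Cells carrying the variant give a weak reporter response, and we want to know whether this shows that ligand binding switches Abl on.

1. Withhold that conclusion for now. A folded mutant can have a disturbed kinase-activating surface, which would also weaken the response.
2. Record ¹H-¹⁵N HSQC spectra of both ¹⁵N-labelled SH2 domains under identical conditions. Omit peptide so that differences reflect the substitution itself.
3. Mark shifted or missing peaks on the active-state structure, because their location decides the interpretation. Changes confined to the pocket support a selective binding defect. Changes reaching the SH2-kinase interface do not prove damage, but mean that this variant alone cannot establish a need for binding.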